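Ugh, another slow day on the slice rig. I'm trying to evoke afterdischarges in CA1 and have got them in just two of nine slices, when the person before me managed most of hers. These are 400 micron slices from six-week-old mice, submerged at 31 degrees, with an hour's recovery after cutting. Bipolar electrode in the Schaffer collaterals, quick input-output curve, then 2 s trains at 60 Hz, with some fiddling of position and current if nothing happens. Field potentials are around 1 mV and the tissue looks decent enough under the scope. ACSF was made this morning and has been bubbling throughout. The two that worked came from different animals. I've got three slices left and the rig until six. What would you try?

I'd raise potassium to about 5 mM and lower magnesium to about 0.9 mM. Healthy submerged slices often resist afterdischarges in standard ACSF, especially with 2 mM magnesium. If her recipe is handy, compare it first.

1. On the first slice, wash that in for 20 minutes (adding KCl alone is a reasonable shortcut). Warm to 33 or 34 degrees and run at 4 to 6 ml/min, since oxygen delivery limits submerged slices. Record in the pyramidal layer and stimulate at twice the current giving a maximal population spike. Give your train every ten minutes, five or six times, without moving anything. Afterdischarges often build over successive trains, so repositioning may be costing you that.
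2. If it works, repeat it on the other two. Otherwise, try the second in nominally magnesium-free ACSF for 30 minutes, and start it soaking early if time is tight.
3. If that fails, give the last 50 to 100 µM 4-aminopyridine as a positive control. No bursting even then points to slice health, particularly if 1 mV is your maximal population spike.

Keep these results separate from your standard ACSF data. Before cutting again, ask her about chamber, animal age and slice angle, because interface chambers, younger mice and ventral horizontal slices with CA3 intact all make afterdischarges easier.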